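Collagen's regular repeat gives sharp X-ray scattering peaks, which can disappear when muscle is embedded in Technovit 9100 resin. Nobody knows why. The muscle's own filaments can still give peaks, though at shrunken spacings. Preparation can thus change the parts of a specimen unequally, so that what stands out afterwards misrepresents the original.

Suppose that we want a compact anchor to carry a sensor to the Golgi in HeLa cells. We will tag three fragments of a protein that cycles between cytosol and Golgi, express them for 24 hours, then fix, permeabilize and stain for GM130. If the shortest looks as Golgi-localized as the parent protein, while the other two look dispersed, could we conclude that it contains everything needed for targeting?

That conclusion would rest on proportions seen only after chemical treatment, which may spare one population more than another. Here the two populations are bound and soluble protein. Detergent probably washes out the soluble one, so a poor anchor can look excellent. The dispersed fragments give no assurance, since they may target just as well in life. Processing can also erase real targeting. Unlike a shifted scattering peak, the original proportion cannot be found by adjusting the analysis.

Results differ between laboratories, so check each fragment before calling any domain dispensable or required.

1. Express the fragments and parent at comparable, near-endogenous levels, with free fluorescent protein as a baseline.
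2. Label living cells with 1 µM BODIPY TR ceramide–BSA for 30 minutes at 37°C, wash, and chase for 30 minutes.
3. Collect unsaturated live confocal images, and outline the Golgi from the marker alone.
4. Subtract background and divide Golgi fluorescence by whole-cell fluorescence in 20–30 cells per construct.
5. Compare with the fixed images, and choose the anchor by its live value.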